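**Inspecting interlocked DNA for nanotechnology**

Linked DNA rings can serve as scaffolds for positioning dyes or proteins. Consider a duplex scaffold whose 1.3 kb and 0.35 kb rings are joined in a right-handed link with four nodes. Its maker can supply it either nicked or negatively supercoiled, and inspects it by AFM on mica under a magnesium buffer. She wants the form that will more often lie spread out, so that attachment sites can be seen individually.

Try the supercoiled form first. Nicking is the familiar way to open a lone plasmid, but it can make this kind of scaffold bunch up.

Two effects appear to be responsible. Small underwound circles shed most of their plectonemic crossings as they settle on Mg²⁺-treated mica, storing the strain as twist instead. Supercoiling therefore adds little clutter. In addition, a right-handed link imposes positive writhe on the bigger ring. A nicked ring yields easily, folding into a loop with the little ring around it, whereas an underwound ring resists folding in that sense.

To make the choice, deposit unlinked plasmids in both states using the working buffer. If the supercoiled control keeps few crossings, expect the nicked scaffold to be the more crowded. Then image both scaffolds, sort all molecules by their crossing regions and emerging branches, and compare the open fractions. Leave untraceable objects in the denominator, because removing them flatters the more tangled sample.

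Evidence for this behavior is limited to one catenane geometry. Repeat the comparison if you reverse the handedness, greatly enlarge the rings or switch to Ni²⁺, which retains more writhe.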